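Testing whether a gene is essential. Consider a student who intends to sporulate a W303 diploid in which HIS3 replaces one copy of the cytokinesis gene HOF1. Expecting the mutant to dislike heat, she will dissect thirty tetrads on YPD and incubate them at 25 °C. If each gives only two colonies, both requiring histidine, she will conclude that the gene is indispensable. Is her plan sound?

The plan is unsound, because death on one medium establishes only that a mutant dies under those conditions. Rich medium is not always the gentlest choice. In W303, the entire hof1Δ class can die on YPD at 25 °C, although most such spores form colonies on synthetic glucose medium at that temperature. The reason for the difference is unknown. Her criterion could therefore be met perfectly by a viable deletion, and more tetrads would merely repeat the error.

She should place the spores directly on synthetic agar with 2% glucose and the required supplements, including histidine so that the wild-type sisters can grow. Her choice of 25 °C is correct, since the mutant spores fail at 30 °C and above on either medium. After up to a week, she should score the marker and expect the His⁺ colonies to be the smaller ones.

This advantage cannot be assumed in another background, where a first dissection should be divided between both media. For her W303 cross, she should use synthetic plates for recovery and all later propagation.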